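Material behind a barrier tends to be undercounted, because the reagent meant to reveal it acts mainly on what is exposed. Proteomics users may meet this with Staphylococcus aureus. A short acid treatment kills every cell and releases plenty of protein, but yields far fewer identified peptides than mechanical breakage, possibly because the tough wall partly survives.

Pharmacologists meet it when modifying a site on the inward face of a membrane transporter. Even abundant, supposedly permeant reagent blocks binding only partly until enough detergent opens the membrane. In both cases, a seemingly ample treatment is no assurance of access.

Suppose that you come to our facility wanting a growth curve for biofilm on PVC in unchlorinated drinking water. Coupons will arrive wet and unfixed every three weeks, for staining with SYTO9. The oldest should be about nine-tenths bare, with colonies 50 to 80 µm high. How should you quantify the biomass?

Here the reagent is the dye, and the likely barrier is each colony's outer layer of cells and matrix. Colonies can stain only at their surface even in films this slight. Poor penetration is the probable reason, although light loss and real cavities can also darken a core. The largest colonies lose most, so confocal biovolume can suggest that growth has stopped while cell numbers climb four- to tenfold.

Beads or detergent would damage the structure you came to see, so we ask you to divide each coupon. On the imaging piece, look through the biggest colonies in XZ and YZ at every visit. You can pilot longer or stronger staining on your most developed film. This should brighten cores if access is limiting, but it remains unvalidated.

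Sonicate the second piece for about three minutes in filtered, dechlorinated water, scrape, rinse and pool. Count cells by flow cytometry, and obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from the total. If these rise while hollow colonies give constant biovolume, build your curve from the counts and ATP.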